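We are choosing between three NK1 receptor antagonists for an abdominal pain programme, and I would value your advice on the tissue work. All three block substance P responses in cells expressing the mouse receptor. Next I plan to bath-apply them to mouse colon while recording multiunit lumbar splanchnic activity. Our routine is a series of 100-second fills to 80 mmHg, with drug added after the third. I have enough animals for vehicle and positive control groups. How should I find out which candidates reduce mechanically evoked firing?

Most labs would use your routine, but it could make all three candidates look useless. Those fills are noxious, yet probably too short to release much substance P, and they leave an antagonist nothing measurable to block. Switch to one prolonged, high-pressure distension, in which NK1 signalling supplies roughly a third of the response.

Start by timing pilot fills to 120 mmHg at 1 mL/h, about 17 µL/min. Aim for around 10 minutes. Compliance affects the timing, so tune the pump if needed and then leave it alone. Include atropine and nifedipine at 10 µM apiece to prevent contractions; the peptide component survives them.

In every preparation, begin with two fills from 0 to 40 mmHg at your chosen rate, and check that they match. Stopping there should avoid releasing much peptide before treatment. Next, pretreat with one candidate, vehicle or 10 µM aprepitant, using a different colon for each. Keep the treatment flowing while you deliver the single test fill from 0 to 120 mmHg.

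For analysis, subtract resting discharge at each pressure, divide by the peak increase from the second 40 mmHg fill, and multiply by 100. Compare the resulting curves and their areas with vehicle, and make sure the pressure-volume relationship is unaltered. Plan your group sizes around a reduction of a third at best.

Read the aprepitant result first. If that established antagonist fails to lower firing, you have not demonstrated NK1 involvement, and negative results for your candidates are uninformative. This check matters because the protocol rests on little evidence, and the roles of rate, duration and pressure have not been separated. The top pressure is also beyond the physiological range.

Finally, run your short fills in separate tissue. A selective candidate should spare them. One that suppresses both responses probably also affects excitability or transduction.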